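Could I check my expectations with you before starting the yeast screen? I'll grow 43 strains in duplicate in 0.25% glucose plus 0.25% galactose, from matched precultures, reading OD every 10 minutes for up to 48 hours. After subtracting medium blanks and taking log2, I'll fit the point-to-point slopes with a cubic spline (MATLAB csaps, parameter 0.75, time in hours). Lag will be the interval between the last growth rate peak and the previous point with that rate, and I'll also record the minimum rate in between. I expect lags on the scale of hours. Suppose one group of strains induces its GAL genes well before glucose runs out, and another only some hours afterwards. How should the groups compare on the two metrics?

The early inducers should have shorter lags and higher minimum growth rates. The late inducers should have lags of several hours and minima much closer to zero, so across strains the two metrics should be negatively correlated.

I get there by picturing the moment glucose runs out. A strain that has already made its galactose permease and Leloir enzymes can switch almost at once, so its rate slides from the glucose value to the galactose value with only a shallow dip. A strain that hasn't must build that machinery while short of carbon and energy, so its rate collapses and stays low until induction catches up.

Now let me map that onto your definitions. The last peak should be the best rate reached on galactose, and the previous point with that rate lies on the way down from glucose growth. Your lag is therefore the width of the trough, and your minimum is its floor. Late induction widens the first and lowers the second. A very well prepared strain may have no distinct trough, which amounts to a lag of about zero.

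Could the spline smooth the difference away? With time in hours, a parameter of 0.75 weights roughness by one third relative to the fit. At six points per hour, the smoothing scale is roughly the fourth root of 1/18, or half an hour, which blurs features over an hour or so. That will round off a brief dip and make sub-hour lags hard to rank, but a trough lasting several hours will survive well. Every strain gets the same smoothing, and it fills in narrow dips most, so it won't reverse the order on minimum rate either.

I'd run it as planned and expect the early group in the short-lag, high-minimum corner of your plot, with the late group opposite.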